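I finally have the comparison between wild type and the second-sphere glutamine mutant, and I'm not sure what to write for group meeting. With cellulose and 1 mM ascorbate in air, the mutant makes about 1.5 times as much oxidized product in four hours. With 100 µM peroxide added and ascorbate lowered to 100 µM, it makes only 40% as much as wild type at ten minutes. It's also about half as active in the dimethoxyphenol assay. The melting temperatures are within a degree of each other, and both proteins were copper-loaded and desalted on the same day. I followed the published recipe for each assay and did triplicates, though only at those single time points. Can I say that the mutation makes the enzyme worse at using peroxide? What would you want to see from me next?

Not yet. I'd say, "The mutant gives less product with added peroxide, but more under ascorbate-driven conditions." Slower peroxide use is my best bet, and the dimethoxyphenol result agrees, but faster inactivation could also explain both. Matching melting temperatures don't establish equal resistance to oxidation.

The gain in air is compatible with either, because those reactions are usually limited by peroxide production, which the mutant or residual free copper could increase.

Next I'd want progress curves at 25, 50 and 100 µM peroxide, with about six points between 30 seconds and 20 minutes. A lower initial slope supports slower catalysis, unless extra ascorbate closes the gap, which suggests limiting copper reduction. An early plateau that only fresh enzyme rescues, with ascorbate and peroxide replenished, means inactivation. If you used phosphate, repeat one pair in MOPS, since phosphate can slow reduction and hasten inactivation in some LPMOs.

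Then measure peroxide production by Amplex Red without cellulose, including each preparation's protein-free ultrafiltrate to catch free copper.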